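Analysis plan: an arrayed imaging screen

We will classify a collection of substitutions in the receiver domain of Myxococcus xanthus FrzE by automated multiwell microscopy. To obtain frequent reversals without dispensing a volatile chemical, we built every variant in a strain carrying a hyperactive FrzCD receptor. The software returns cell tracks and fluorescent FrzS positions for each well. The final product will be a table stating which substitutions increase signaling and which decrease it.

The usual analysis ranks wells by reversal rate and labels the lowest as signaling-deficient, which could put the most active variants in the wrong class. Hyperactive FrzCD already drives the pathway hard. Losing the receiver's inhibition on top of that can sharply reduce reversals, even with no chemical present.

We will therefore leave low-rate variants unclassified until two tests are complete. First, we will move each into a normal receptor background and titrate isoamyl alcohol from zero through the wild-type plateau, sampling densely near half that dose. Wild type and a kinase null will run alongside, and fitted curves will be allowed to fall. Second, we will delete the amplifier FrzZ and remeasure under conditions that suppressed switching. All rates will be direction changes with a FrzS pole switch divided by tracked time.

Variants that exceed wild type under weak stimulation, collapse under strong stimulation and recover without FrzZ will be listed as probably over-signaling. Those that remain low throughout and show no recovery will be listed as probably deficient. Mixed patterns will remain unresolved. These labels are genetic inferences, since the screen does not measure kinase activity.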